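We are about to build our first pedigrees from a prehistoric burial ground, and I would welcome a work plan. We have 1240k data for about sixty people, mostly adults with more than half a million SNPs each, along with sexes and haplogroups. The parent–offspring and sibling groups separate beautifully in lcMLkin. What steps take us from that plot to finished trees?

Begin by confirming each first-degree call, including those that look unremarkable. An inflated k0, the estimate of how much genome is unshared, can carry a parent and child right inside the sibling group at your coverage. The plot would still look clean, but your tree would merge two generations. How common this is remains unclear.

1. For people above roughly 500,000 SNPs, run GLIMPSE individually and then ancIBD. Graph each pair's number of segments exceeding 12 cM against their summed length. Expect near-complete sharing in few pieces for parent and child, and around three quarters in more pieces for siblings.

2. Trace pseudo-haploid mismatch along the chromosomes, calling the unrelated mean b. Enlarge 1 Mb windows until sqrt(p(1−p)/n), for rate p and n SNPs, falls well short of 0.25b. Parent and child remain around 0.75b. Siblings add long runs at 0.5b and b.

3. Follow these results over k0 when they concur. Leave the type undecided when they disagree or data are sparse.

4. Only then assign generations, using other relatives to identify parents. Check that each tree predicts everyone's sharing, and screen runs of homozygosity for inbreeding.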